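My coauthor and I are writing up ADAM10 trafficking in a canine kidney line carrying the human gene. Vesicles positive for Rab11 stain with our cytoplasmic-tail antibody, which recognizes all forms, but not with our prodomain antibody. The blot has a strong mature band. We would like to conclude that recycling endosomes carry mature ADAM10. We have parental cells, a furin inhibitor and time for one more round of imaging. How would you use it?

Spend it on cells that make the precursor without detectably cleaving it. If their endosomes also stain only for the tail, that pattern cannot establish maturity. The prodomain might be present but covered in fixed cells, and your lysate blot cannot say where the mature protein sits.

Screen candidates on a reducing blot. Parental cells may process ADAM10, and cleavage may survive your inhibitor, so neither qualifies automatically.

Run a qualifying control beside your line with identical staining and acquisition, across at least three independent cultures. For both antibodies, measure three-dimensional Pearson's correlation with Rab11 and cytoplasmic variation (100 × standard deviation / mean intensity in summed stacks, with nuclei excluded).

If the antibodies diverge only in cleaving cells, confirm your conclusion by blotting isolated endosomes. If they diverge in both, or nothing qualifies, write that the endosomes could contain mature ADAM10, masked precursor or both.

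Masking is only a possibility here. Check knockout cells for background, and verify that each antibody recognizes both dog and human protein.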